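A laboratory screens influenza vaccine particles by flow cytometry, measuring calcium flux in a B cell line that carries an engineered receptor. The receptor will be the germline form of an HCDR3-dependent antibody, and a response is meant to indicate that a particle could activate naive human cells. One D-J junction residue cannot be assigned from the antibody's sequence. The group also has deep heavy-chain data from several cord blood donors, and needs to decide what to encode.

Each recombination trims and adds nucleotides, effectively drawing this residue from a distribution. The antibody's ancestor was one draw, and alignment can at best recover it. Vaccinees draw afresh, so the residue matching most precursors is the distribution's mode, which need not be mature or D-encoded.

Unexposed repertoires sample that distribution. Search the cord blood data for the same reverted, identically spaced D-J junction with this position unrestricted. Counting clonotypes once per donor, calculate f(a) = matches carrying residue a / all matches. Encode the residue maximizing f, treating sparse counts or near ties as uncertain.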